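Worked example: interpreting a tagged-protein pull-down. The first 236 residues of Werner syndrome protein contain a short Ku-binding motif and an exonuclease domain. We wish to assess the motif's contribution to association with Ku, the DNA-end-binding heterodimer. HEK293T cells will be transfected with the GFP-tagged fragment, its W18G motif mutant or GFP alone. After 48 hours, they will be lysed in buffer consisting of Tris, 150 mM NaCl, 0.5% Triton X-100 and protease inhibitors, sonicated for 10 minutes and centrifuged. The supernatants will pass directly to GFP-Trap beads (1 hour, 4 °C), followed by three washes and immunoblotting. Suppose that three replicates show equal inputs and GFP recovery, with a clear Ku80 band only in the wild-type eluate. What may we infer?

A pull-down is easiest to interpret for soluble proteins that have no shared scaffold in the extract, so I first ask whether these two qualify. They may not. Ku binds DNA ends tightly, the WRN exonuclease domain acts on DNA, and ten minutes of sonication produces abundant ends. With no nuclease or ethidium bromide present, both proteins could ride on the same DNA fragment, or conceivably on RNA.

Could that produce this particular pattern, though? The W18G fragment retains the exonuclease domain, meets the same sheared DNA and is recovered equally well. If independent binding to nucleic acid were enough to bring down Ku, I would expect Ku80 in the mutant eluate too. To explain the result by bridging alone, this one substitution would have to eliminate nearly all of the fragment's nucleic acid binding. Tryptophan 18 lies in the short N-terminal motif, ahead of the folded exonuclease core that starts at around residue 38, so neither that nor unfolding of the domain is likely. Loss of a motif contact with Ku is the much simpler explanation.

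The method also relies on the partners having met before lysis, if I want to say anything about living cells. This fragment lacks WRN's C-terminal nuclear localization signal, and some complexes could form in the extract. That applies equally to both constructs, however, and does not undermine a test of the motif's contribution to binding.

I infer that WRN 1–236 associates with Ku, detected through Ku80, and that an intact motif, specifically tryptophan 18, is required for detectable association under these conditions. The exonuclease domain alone is insufficient to retain detectable Ku. Whether the contact is direct, or is strengthened when Ku sits on DNA, is a further question for purified proteins or nuclease treatment, but the conclusion about motif dependence stands.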